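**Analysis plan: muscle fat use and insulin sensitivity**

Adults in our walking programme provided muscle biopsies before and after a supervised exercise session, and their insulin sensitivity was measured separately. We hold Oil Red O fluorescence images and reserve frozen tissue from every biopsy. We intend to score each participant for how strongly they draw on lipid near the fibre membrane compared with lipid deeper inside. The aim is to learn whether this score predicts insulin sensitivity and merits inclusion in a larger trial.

The usual approach would derive the score from the existing images and enter it into a regression, but the score would inherit the dye's regional bias. Oil Red O displaces the apparent distribution of lipid towards the membrane and can miss central depletion. Someone who uses both pools equally could be scored as a peripheral user. Even a strong association with insulin sensitivity would not show that the score means what we intend.

We will therefore rebuild the score from reserve tissue.

1. Each participant's paired cryosections will share a slide. After fixation and labelling for fibre type and laminin, they will receive BODIPY 493/503 for 20 minutes in darkness.
2. Imaging will follow within about a day, with 488 nm excitation and a stated emission window.
3. We will sample at least 13 fibres per type per biopsy, adjusting this after repeated subsampling of a larger pilot set.
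4. Content will be 100 × stained area / region area at uniform thresholds, for a 2 µm peripheral band and the remaining centre. We will repeat this at 5 µm and also report droplet density and size.
5. The same fibres in serial sections will supply a coefficient of variation, 100 × SD / mean, which the exercise effect should exceed.
6. We will test the region-by-time interaction. For each fibre type, the score will be the percentage fall peripherally minus the percentage fall centrally. Only then will we regress insulin sensitivity on it.

The case for BODIPY rests on limited evidence from lean men, and the dye is not proven unbiased. We will check a subset by electron microscopy before carrying the score into a trial.

Participants without usable reserve tissue will receive no regional score. Their Oil Red O results will be reported as staining changes, with a note that central losses may have been missed.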